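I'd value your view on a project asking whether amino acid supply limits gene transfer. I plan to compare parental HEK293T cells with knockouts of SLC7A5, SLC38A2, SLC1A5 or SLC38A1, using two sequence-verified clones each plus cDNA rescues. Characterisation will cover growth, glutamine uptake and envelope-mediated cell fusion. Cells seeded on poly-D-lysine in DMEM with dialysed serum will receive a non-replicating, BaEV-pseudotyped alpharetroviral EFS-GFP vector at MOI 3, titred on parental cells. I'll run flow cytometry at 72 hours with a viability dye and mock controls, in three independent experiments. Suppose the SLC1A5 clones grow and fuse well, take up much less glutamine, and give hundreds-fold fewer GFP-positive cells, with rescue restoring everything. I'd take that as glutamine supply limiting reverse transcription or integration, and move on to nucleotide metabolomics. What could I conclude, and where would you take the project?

GFP at 72 hours reports the whole chain from receptor binding to expression, so a loss could arise at any step. The difficulty here is that SLC1A5 encodes ASCT2, which is both a glutamine transporter and a principal receptor for the BaEV envelope. Deleting it removes an entry route as well as a nutrient route, and the cDNA restores both. You could therefore see your entire predicted result even if glutamine had no influence on reverse transcription or integration.

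Preserved fusion appears to argue against this, but only weakly. If that assay uses another envelope, it says nothing about BaEV entry. If it uses BaEV, abundant envelope and prolonged cell contact may allow fusion through the alternative receptor, ASCT1, at levels too low for efficient particle entry. Good growth also counts against starvation, since cells that replicate their genomes normally are unlikely to lack nucleotides for a few kilobases of vector DNA. Normal transduction of the other knockouts would not separate these explanations, because those transporters are not BaEV receptors.

Clonal artefacts are reasonably covered by two clones and rescue, and toxicity by the viability dye. Titrating on parental cells is appropriate, and saturation at MOI 3 would tend to understate a difference. Metabolomics would not resolve the ambiguity, because nucleotide pools could shift without causing the block.

You could conclude that SLC1A5 is needed for efficient transduction by this pseudotype, and I think receptor loss is much the likeliest reason. Before any metabolomics, I would make one addition: test the same alpharetroviral core and genome pseudotyped with VSV-G on parental, knockout and rescued cells, at matched, nonsaturating doses. If the defect disappears, it is envelope-dependent and almost certainly at entry, and the supply question is better pursued with VSV-G. If a substantial, rescuable defect persists, a block after entry becomes credible and the metabolic work is worth starting.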